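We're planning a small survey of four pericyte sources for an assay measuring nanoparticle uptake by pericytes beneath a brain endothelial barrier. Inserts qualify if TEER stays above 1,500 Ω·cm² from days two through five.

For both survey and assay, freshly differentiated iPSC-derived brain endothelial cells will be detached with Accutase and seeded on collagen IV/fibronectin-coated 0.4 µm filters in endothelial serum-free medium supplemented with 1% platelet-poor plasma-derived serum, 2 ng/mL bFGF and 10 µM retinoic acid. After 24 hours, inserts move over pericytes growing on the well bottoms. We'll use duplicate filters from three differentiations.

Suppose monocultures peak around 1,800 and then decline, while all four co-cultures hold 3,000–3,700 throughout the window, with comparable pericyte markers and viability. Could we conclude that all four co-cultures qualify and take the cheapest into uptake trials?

The main way a survey like this misleads is by qualifying cells under conditions they won't have in the assay. Here the endothelial cells are freshly differentiated, detached the same way, settle on the same coating in the same medium, and meet pericyte-conditioned medium after the same 24 hours. The pericytes stay on the well bottom in both cases. No freezing step or switch to direct contact intervenes, so the result should carry over.

Could retinoic acid be producing the high resistance and hiding differences between sources? It does tighten these barriers, but the monocultures get it too, and they peak near 1,800 and decline. Even if the co-cultures share a ceiling, you only need them to pass, and the lowest reading is twice your threshold throughout the window. Nor are the pericytes adding resistance as a second layer, since they aren't on the filter. Duplicate filters from three differentiations would be thin for ranking 3,000 against 3,700, but they are adequate for a margin this large, which ordinary temperature or electrode variation is unlikely to erase.

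Could the cheapest source be a poor target? Comparable markers and viability give you no reason to think so. The sources might differ in endocytosis, and TEER cannot show that they are equivalent, but uptake is what the next trials measure, and nothing here suggests that a dearer source would be more representative. The particles must also cross the endothelium, the coated filter and the medium below before reaching a pericyte. That could limit delivery, but the route is the same for all four and doesn't bear on your choice.

So yes, on those results I would conclude with high confidence that all four co-cultures qualify, and take the cheapest into the uptake trials.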